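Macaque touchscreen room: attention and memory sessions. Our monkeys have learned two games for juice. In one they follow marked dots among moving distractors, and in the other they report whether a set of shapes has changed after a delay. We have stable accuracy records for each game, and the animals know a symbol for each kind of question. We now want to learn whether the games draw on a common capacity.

1. Present the shapes and target marks together, then hide both during the motion. Putting tracking inside a longer memory delay can shift the cost onto memory and make tracking look independent, even with matched difficulty.
2. Show both probes simultaneously, so that both demands end together.
3. Only then display one randomly chosen question symbol. The animal must maintain both tasks, and no earlier response disrupts its answer.
4. Compare each game with its single-task baseline on identical displays. Evidence comes from small human samples, so check each monkey separately.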